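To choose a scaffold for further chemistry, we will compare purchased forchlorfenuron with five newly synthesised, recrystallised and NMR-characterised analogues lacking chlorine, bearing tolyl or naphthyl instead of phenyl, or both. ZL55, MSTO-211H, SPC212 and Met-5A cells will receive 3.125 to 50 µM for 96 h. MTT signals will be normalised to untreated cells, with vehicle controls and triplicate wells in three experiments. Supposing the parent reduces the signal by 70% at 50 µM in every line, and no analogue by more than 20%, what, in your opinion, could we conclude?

The comparison sets a purchased compound against newly made ones, so differences in purity are worth considering. A toxic residue from synthesis would make an analogue look more active, whereas these look less active. To hide potency equal to the parent's, a preparation would have to be largely something other than the intended compound, or contain a contaminant that cancels inhibition in four lines. Neither is credible for recrystallised, NMR-characterised material. A few percent of impurity would barely change the dose.

Solubility is another consideration, since flat diaryl ureas, particularly the naphthyl ones, may precipitate or bind serum more than the parent does. This could conceal some intrinsic activity in individual analogues, and the top-dose wells should be inspected for crystals. It is unlikely to explain all five, especially the less lipophilic analogue that only lacks chlorine, and poor availability would itself count against a scaffold.

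MTT also reflects metabolism as well as cell number. Some of the parent's effect could be metabolic, but a gap between 70% and at most 20% after 96 h most probably represents a real difference in growth or survival. The vehicle controls will show whether solvent contributes.

The reasonable conclusion is that forchlorfenuron is clearly the most active of the six under these conditions and is the scaffold to retain. Its half-maximal concentration lies below 50 µM, while those of the analogues lie above the tested range, so they cannot be reliably ranked or called wholly inactive. Removing chlorine and replacing phenyl with these larger groups each reduce cellular activity, which favours keeping the chloropyridyl phenylurea core and trying subtler substitutions. The equal response of non-malignant Met-5A cells gives no evidence of tumour selectivity at 50 µM, and the assay does not establish that septins are the target. Selectivity should therefore be an explicit aim of the next round.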